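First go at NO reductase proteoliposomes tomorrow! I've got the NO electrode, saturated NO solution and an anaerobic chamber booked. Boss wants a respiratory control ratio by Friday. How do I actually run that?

Measure NO consumption with and without an uncoupler, then divide the uncoupled rate by the coupled one. Check which enzyme you have first: cNOR takes electrons and protons from the same side, so a ratio near 1 is expected even in tight vesicles. Warn your boss today. Electrogenic qNOR can give higher values.

Calibrate with your NO stock (about 2 mM) in anoxic buffer, such as 50 mM HEPES, 50 mM KCl, pH 7, matching the vesicle interior. Leave no headspace, stir steadily and use gastight syringes.

For cNOR, start with 3 mM ascorbate, 0.2 mM TMPD and 20 µM cytochrome c. For qNOR, use a soluble quinone with a reductant. Add 10 to 20 µM NO, record the background loss, then inject enough vesicles to consume it in a minute or two.

Repeat on fresh vesicles with about 10 µM CCCP alone, running each condition three times with matched solvent. Leave out valinomycin, which can inhibit qNOR directly and mask the stimulation. Sensitivity may vary between enzymes, so first test any ionophore you plan to use against solvent on detergent-solubilised enzyme, where no gradient can form. The rates should match. If CCCP inhibits, check FCCP instead.

Subtract the background and compare slopes at the same low NO concentration, around 5 µM, because high NO can inhibit the uncoupled rate more and shrink the ratio. Rinse the chamber with ethanol and then water between runs, as ionophore carryover erases coupling.

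If NO disappears quickly without enzyme, suspect oxygen first. If the ratio is near 1 with a non-inhibitory uncoupler, test tightness separately by following an acid pulse in vesicles containing pyranine, so include the dye in a small batch tomorrow.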